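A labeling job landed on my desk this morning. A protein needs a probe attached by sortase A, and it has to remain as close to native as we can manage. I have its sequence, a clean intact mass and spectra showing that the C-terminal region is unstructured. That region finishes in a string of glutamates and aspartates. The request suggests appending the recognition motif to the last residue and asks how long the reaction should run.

Before thinking about time, I should look at what the enzyme will meet. An unstructured end is accessible, but the five or so residues ahead of the motif still matter. Mine are strongly acidic, which can make ligation drag on without finishing. They may hinder the motif's leucine from entering the enzyme's hydrophobic pocket, though that explanation is unproven.

So the main change is to the construct. I will put a single glycine ahead of the motif and leave the usual extra glycine behind it too. That should allow most of the protein to react in about four hours. A ten-residue glycine-serine spacer could finish in half an hour or so, but I would only give up that much native character if speed were essential, say for a protein that falls apart quickly.

Next comes a small test reaction. I can start from 50 µM protein and 10 µM heptamutant enzyme at pH 6.8 with 50 mM NaCl. My time estimates presume 10 mM triglycine, and a scarcer probe may do worse, so I must test the actual probe at the level we intend to use. I will work at room temperature and withdraw a sample every 30 minutes for four hours. A quick spell on ice would probably leave plenty of starting material.

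For each sample, I will deconvolute the intact mass spectrum and take conversion as product area over the summed areas of product, substrate and any hydrolyzed protein. A +41 Da acetonitrile satellite belongs with its parent peak, as do other solvent adducts. When product stops rising, I stop the reaction.

Finally, I will compare the conjugate with native protein by spectroscopy or an activity assay. This guidance rests on few proteins and conditions, and nobody has pinned down how many acidic residues cause trouble, so I will promise no incubation time until I have my own curve.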